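Trimming a protein's tail is supposed to tell you whether the tail holds something in place. In the yeast proteasome, a protein-degrading machine, removing the last residue of the Rpt2 tail leaves the complex apparently stable under challenge. Removing all three docking residues reveals a weakness. Possibly the shortened tail still grips.

Now take a potent enzyme under a sugar-controlled switch in yeast. It can inhibit growth with the switch off, and its disabled mutant can do so with the switch on. Probably neither switch nor mutation is absolute. The mechanisms differ, but each experiment mistakes a partial loss for a complete one.

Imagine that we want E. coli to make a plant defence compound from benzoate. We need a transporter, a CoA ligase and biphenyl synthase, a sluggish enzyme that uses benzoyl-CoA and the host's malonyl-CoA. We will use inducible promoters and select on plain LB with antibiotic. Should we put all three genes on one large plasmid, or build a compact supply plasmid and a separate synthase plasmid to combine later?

Ask what protects the cell carrying only the supply plasmid. We have turned its reaction down while leaving all the machinery there, and whatever activity survives can have a large effect on something scarce. Our promoter corresponds to the sugar switch, and omitting benzoate is like clipping one residue, because yeast extract still supplies traces of related acids. These probably end up as thioesters that E. coli cannot use, tying up its little stock of CoA. We would find empty or damaged plasmids and doubt our technique.

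With the proteasome, the answer is fuller deletion, but we need our genes intact, so we provide an exit. Build the large plasmid. The supply pair alone can be unclonable, and biphenyl synthase can rescue it, presumably because even a sluggish enzyme frees CoA as fast as traces capture it. Have the synthase present when the other two genes meet, and assay the clones for both uptake and thioester formation.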